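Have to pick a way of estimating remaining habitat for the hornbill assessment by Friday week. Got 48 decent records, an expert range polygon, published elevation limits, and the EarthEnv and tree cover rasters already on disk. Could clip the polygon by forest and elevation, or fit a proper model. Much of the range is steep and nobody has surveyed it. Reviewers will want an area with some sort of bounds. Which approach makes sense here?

Clip the polygon by forest and elevation. This gives Area of Habitat, an established measure you can defend by your deadline. With 48 records and the steep country unsurveyed, a fitted model could easily mistake accessibility for suitability.

1. Check the polygon and elevation limits against your records, and extend them where reliable records justify it.

2. Use the tree cover raster, brought up to date. If it is Hansen's 2000 layer, subtract subsequent loss. EarthEnv is too old and coarse to measure what remains. Mask plantations where possible, since they can count as tree cover.

3. Apply elevation at 30 to 90 m resolution, because coarse cells blur the limits on steep ground. Calculate areas in an equal-area projection.

4. Make central, strict and generous estimates. For a closed-forest hornbill, I'd start with 50% canopy and the usual published elevations. Use 70% and core elevations for the strict version, and 30% and the extreme recorded elevations for the generous one. Adjust these to the species' ecology, and vary each separately to show which matters most.

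5. Count how many records fall in or near mapped habitat, allowing for location error, and compare that proportion with the share of the polygon retained. Inspect the misses on imagery, as older records may predate clearance.

Report the central area with its range, calling these scenario bounds, since they aren't confidence limits. Keep the steep forest in, but state how much of the total is unsurveyed. If the species needs large tracts, also give the area excluding isolated patches too small for a home range, remembering that hornbills can cross gaps.

A model becomes worthwhile if the polygon is doubtful or you need climate projections, ideally after some surveys of the steep ground. For a Red List assessment, keep this figure distinct from extent of occurrence and area of occupancy. Rescaled to a 2 by 2 km grid, it can provide an upper bound on the latter.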